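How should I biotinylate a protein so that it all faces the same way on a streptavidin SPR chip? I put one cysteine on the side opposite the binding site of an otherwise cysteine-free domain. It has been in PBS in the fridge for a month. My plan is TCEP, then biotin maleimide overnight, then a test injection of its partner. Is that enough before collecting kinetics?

No, because protein biotinylated on lysines can also be captured and bind its partner. Your cysteine may now be in a disulfide dimer, and these sometimes survive TCEP, so overnight labeling could mostly hit amines. Check for monomer by nonreducing SDS-PAGE before adding maleimide. Start with 10 mM DTT for half an hour at room temperature, and use TCEP only if it also clears the dimer band. Desalt well, immediately add fivefold reagent for just two hours, and remove the excess. Then verify by peptide mapping that only the cysteine carries biotin.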